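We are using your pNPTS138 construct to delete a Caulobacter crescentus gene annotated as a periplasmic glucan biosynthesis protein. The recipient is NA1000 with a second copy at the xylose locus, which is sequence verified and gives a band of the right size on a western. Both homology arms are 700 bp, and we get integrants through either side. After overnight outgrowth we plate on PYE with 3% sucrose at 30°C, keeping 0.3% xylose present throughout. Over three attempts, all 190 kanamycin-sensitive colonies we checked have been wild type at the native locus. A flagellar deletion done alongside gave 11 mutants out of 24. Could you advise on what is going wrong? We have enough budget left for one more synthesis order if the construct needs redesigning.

My best bet is the PYE. Construction of glucan synthase (opgH) depletion strains can fail in PYE yet work in M2G, even though the finished strain grows normally in PYE with inducer. Low osmolarity is the likely but unproven reason, and your gene may behave similarly. Integration through both arms and your flagellar control argue against a faulty construct, so hold the synthesis order.

Repeat from transformation using M2G with 0.3% xylose for every liquid and plate step, including recovery and sucrose counterselection. Pick small colonies through day five or six, and screen about 24 kanamycin-sensitive ones with primers outside the arms. Test mutants for xylose dependence, and return to M2G whenever you add another construct.

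If all are still wild type, consider these before screening more:

1. Expression may be wrong, or the protein inactive despite the western band. Compare its level with native protein, and check for a misannotated start, truncated signal peptide or interfering tag. Supply an untagged copy with its native promoter on a low-copy plasmid.

2. The deletion may disrupt a neighbour. Look for overlapping genes or an internal promoter, and try complementing with the whole operon.

3. Sucrose may kill a partially complemented mutant. Try room temperature, or omit sucrose and replica plate several thousand colonies for kanamycin sensitivity.

Then, still on M2G with xylose, counterselect integrants from both sides carrying empty vector, the native-promoter gene or the whole operon, all obtainable by PCR. Rescue by the gene implicates the xylose copy, while rescue only by the operon indicates polarity.

If polarity is confirmed, spend the order on a smaller in-frame deletion that preserves the neighbour's signals. If nothing works, use CRISPRi.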